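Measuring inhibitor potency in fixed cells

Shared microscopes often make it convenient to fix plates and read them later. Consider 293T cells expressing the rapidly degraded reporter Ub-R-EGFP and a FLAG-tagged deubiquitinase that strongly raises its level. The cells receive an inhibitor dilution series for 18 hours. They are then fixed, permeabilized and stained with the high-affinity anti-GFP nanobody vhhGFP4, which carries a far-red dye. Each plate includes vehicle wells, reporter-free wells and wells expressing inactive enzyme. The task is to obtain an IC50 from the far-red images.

High nanobody affinity causes trouble when the nanobody anchors a deubiquitinase to its reporter in living cells. Such a fusion can prevent degradation even when the enzyme does no chemistry, which hides inhibition and calls for a weaker variant such as R35Q. In this protocol, however, the nanobody arrives after fixation. Degradation has already stopped, so binding cannot affect how much reporter survived treatment. Keep the standard nanobody, whose tight binding helps it withstand washing, and analyze the plate in the usual way.

First, acquire all wells with the same exposure, chosen so that the brightest cells do not saturate the detector. Correct for uneven illumination, outline the cells, and calculate mean far-red intensity per cell for each well.

Second, subtract the value of the stained, reporter-free wells. This removes autofluorescence and nonspecific staining. Divide each corrected value by the corrected vehicle value from the same plate to obtain the relative signal, y.

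Third, fit y = bottom + (top − bottom)/(1 + (dose/IC50)^n), where n is the slope factor. The series should define both ends of the curve. If it does not, extend the range before quoting a number. The inactive-enzyme wells show approximately where full inhibition should lie.

Fourth, inspect cell counts and shape, since dying cells can lose reporter for unrelated reasons. Run the same dilutions on cells in which a different deubiquitinase rescues the reporter. A similar decline in both suggests a nonspecific effect.

Finally, repeat the experiment with independently prepared plates, and report the IC50 with its confidence interval and treatment time. Individual cells within a well do not count as independent replicates.

A selective fall in staining can be read as inhibition of the enzyme in cells. The result describes rescue of an artificial substrate bearing K48-linked chains, so effects on natural substrates need their own measurement.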